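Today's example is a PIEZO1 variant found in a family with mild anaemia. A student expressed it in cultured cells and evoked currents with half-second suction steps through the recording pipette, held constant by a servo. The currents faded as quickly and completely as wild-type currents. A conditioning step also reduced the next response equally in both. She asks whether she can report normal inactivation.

Take her comparison at face value and report normal inactivation under suction. When would we hesitate? We would if she had parked a glass probe on the cell, because force then fades as the cell relaxes, and channels probably close even when their inactivation is defective. That masking differs between laboratories, and you can check for it by trying both stimuli. But look at what she used. Her servo maintained the pressure, and her conditioning step addresses adaptation of the patch. She has no poking result to confirm, so she can write it up.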